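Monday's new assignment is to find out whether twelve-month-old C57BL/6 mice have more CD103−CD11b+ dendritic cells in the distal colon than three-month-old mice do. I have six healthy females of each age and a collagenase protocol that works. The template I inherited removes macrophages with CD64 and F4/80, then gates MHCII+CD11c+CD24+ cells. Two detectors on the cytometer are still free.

Those detectors should go to CD14 and CD26. Around 30% of the standard colonic CD103−CD11b+ gate expresses CD14, and only its CD26+ portion is dendritic. The remainder are macrophages negative for CD64, F4/80, CD88 and CX3CR1, which my template would admit. A rise in them could masquerade as more dendritic cells with age. Yet a CD14 dump would throw away true dendritic cells too. So I'll cross the two markers, set aside CD14+CD26− events, and count both CD26+ populations mouse by mouse, without applying any flat discount.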